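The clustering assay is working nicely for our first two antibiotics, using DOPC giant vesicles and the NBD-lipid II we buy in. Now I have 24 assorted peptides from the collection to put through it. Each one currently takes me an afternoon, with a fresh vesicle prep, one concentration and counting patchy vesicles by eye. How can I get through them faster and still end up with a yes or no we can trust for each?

I'd move to a glass-bottomed plate, use one vesicle prep for the whole set, and score saved images automatically. Once it's set up, all 24 should take about a day, plus another for an independent repeat.

1. Check where your probe carries its NBD. The usual site, the stem lysine, may hide clustering by peptides that engage the pentapeptide, even if your two antibiotics work. Unless you know all 24 leave the stem free in membranes, use lipid II labelled at the far end of the isoprenyl tail if you can get it.
2. Make one pooled batch at your usual lipid II content in about 200 mM sucrose, and use it that day. Dilute it into osmotically matched glucose buffer so the vesicles settle. About 0.1% of a red lipid dye lets you find rims without bleaching NBD and recognise folds, which are bright in both channels.
3. Block the wells with 1 mg/mL BSA or casein, rinse, and dispense vesicles with wide-bore tips. Try your two working antibiotics in this format first.
4. Test each peptide at 1 and 10 µM, freshly diluted in low-binding plastic, with matched DMSO at 1% or less. Put vehicle and a known positive at both the start and end of the run.
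5. Stagger additions so each well gets your usual incubation, then image at least 50 vesicles at preset positions with fixed settings.
6. Use a Fiji macro to measure the coefficient of variation of NBD intensity around each rim, excluding touching or multilamellar vesicles. Call a vesicle patchy if it exceeds the 95th percentile of the vehicle controls.

Fix the rule beforehand. A reasonable start is yes for over 30% patchy in both preps, and no for under 10% at both concentrations, provided the positives worked. Anything intermediate, or anything that bursts vesicles, gets a dilution series. Retest hits with NBD-PE replacing lipid II to exclude nonspecific clustering.

Without a motorised stage, chambered slides and blinded scoring of coded images work well. I wouldn't pool peptides, because one lytic member would mask the rest.

Remember that a no only means no clustering under these conditions. Either label could interfere, so retest negatives with the other position, and confirm key results by AFM on bilayers with and without 1 mol% unlabelled lipid II. Some peptides bind without clustering, and others need calcium or anionic lipid, so retry promising negatives with 1.25 mM calcium or 20% DOPG.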